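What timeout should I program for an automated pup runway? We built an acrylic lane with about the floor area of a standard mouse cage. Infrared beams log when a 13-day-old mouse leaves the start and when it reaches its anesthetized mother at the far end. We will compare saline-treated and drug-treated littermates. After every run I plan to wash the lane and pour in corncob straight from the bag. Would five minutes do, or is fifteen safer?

The corncob straight from the bag is what I would change first. On an entirely clean floor, most mouse pups this young may freeze, probably because the place is unfamiliar. Having the mother at the far end is not enough to prevent it. Your beams would log timeouts in both groups, and a drug that merely reduced fear could appear to strengthen attachment.

Here is how I would run it.

1. Bag enough soiled bedding from each home cage to cover all of that litter's runs. Take it from the same area, on the same day after cage change.
2. For each run, mix 30 cc of it with 100 cc of clean corncob, which makes about 23% soiled by volume. Level it along the whole lane, below the beams, leaving no patch for a pup to settle on.
3. Lay the mother the same way every time and release one pup at the start. Provide warmth for her and for the pups awaiting their turn.
4. Afterward, dump the bedding, wash and dry the lane, and add a new portion. Never substitute plain corncob or another litter's mixture.
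5. Begin with a five-minute timeout and untreated pups from several litters. The recipe rests on limited experience in ordinary cages, so verify that most reach her in your lane. If they freeze, return to the bedding. If they walk but arrive late, extend the timeout, remembering that this prolongs their littermates' separation. Then lock the settings for both groups.
6. Add an overhead camera, because two beams cannot distinguish freezing from wandering between them. Mark zones along her belly and back, and report entry, latency, combined time in the zones and mean distance to the closer one. Report immobility as its own measure.
7. Analyze timeouts as censored observations, run several pups per litter, and account for litter statistically.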